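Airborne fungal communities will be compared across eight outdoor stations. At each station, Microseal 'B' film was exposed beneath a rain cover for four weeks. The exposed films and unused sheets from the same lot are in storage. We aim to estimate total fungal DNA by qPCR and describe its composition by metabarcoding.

**Extraction.** The film will remain in the tube throughout bead-beating. Releasing spores with ethanol or acetone and processing the evaporated residue can abolish amplification, whereas direct beating gives yields similar to those of free spores. This requires an adhesive that survives beating, which ours is expected to do.

Several 3 × 1 cm pieces per film will be processed separately, because deposition can be patchy. Each will be folded loosely so that beads reach the adhesive, then placed in a PowerSoil Pro tube with 800 µL of lysis buffer. Beating will comprise two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses and cooling on ice after both sets. Purified DNA will be eluted in about 36 µL.

**Validation.** No firm detection limit is established. Before cutting field films, we will dry a tenfold spore series onto film overnight and extract it with matching film-free aliquots, clean film and reagent blanks. We expect a film to film-free copy ratio near one. The lowest load that consistently amplifies will be our detection limit.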